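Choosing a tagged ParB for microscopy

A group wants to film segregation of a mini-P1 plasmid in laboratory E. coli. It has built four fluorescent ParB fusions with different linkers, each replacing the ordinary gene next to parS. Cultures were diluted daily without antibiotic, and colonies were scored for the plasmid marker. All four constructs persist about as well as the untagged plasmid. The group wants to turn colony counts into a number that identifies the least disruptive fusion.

Suppose a fraction L of the carriers' offspring lacks the plasmid each generation. If carriers and noncarriers grow equally fast, the carrier fraction after n generations is Fₙ = F₀(1 − L)^n. Rearranging gives L = 1 − (Fₙ/F₀)^(1/n).

L thus counts only outright failures of inheritance. A weakened protein that still suffices in its surroundings scores like wild type. Genes expressed beside their centromere can provide such forgiving surroundings, even under a constitutive promoter. Ranking the fusions therefore calls for a more demanding arrangement, obtained by separating genes from site.

1. Keep parS on a test plasmid and remove parA, parB and any killing system, which would erase the cells being counted.
2. Supply each full operon from a compatible low-copy vector. A starting point is pSC101 with a lac promoter, in a host without Lac repressor, in minimal glycerol medium.
3. Establish the floor with untagged wild type and the ceiling with empty vector. Adjust expression for complete wild-type stabilization, because merely matching native levels can narrow this window.
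4. Grow with selection for the supply vector only. Since 0.95^14 is about one half, a 5% loss rate needs early samples.
5. Calculate L(fusion)/L(wild type), and report it with the ceiling and the native-locus result. Favour the fusion nearest wild type in both layouts. If activities are available, plot loss against wild-type activity divided by fusion activity.
6. Before assigning a cause, compare protein abundance, copy number, DNA binding, ParA binding and self-association. Fewer, brighter foci at unchanged copy number independently indicate clustering.

Separation can stretch a severalfold effect into hundreds-fold, perhaps through less efficient loading or altered protein dosage. Support is limited to a few mini-F alleles, so verify it in P1 with a known weakened ParB. The resulting rates do not predict natural loss, and the foreign promoter bypasses any autoregulation defect.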